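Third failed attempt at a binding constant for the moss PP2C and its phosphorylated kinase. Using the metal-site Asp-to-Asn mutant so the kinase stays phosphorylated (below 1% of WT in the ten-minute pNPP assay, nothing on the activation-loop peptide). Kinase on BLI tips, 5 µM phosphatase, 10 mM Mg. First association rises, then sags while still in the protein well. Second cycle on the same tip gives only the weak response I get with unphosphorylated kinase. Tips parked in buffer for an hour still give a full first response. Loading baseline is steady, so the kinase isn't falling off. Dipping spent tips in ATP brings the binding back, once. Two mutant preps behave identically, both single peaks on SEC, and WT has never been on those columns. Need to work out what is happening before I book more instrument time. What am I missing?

Your mutant is almost certainly still dephosphorylating the kinase. A metal-site mutant can look dead on both pNPP and a peptide yet still act on its protein partner. A tip carries very little substrate, so at 5 µM enzyme, even a tiny fraction of WT activity can strip it within minutes. The sag is phosphatase leaving its product, and ATP restores binding through autophosphorylation.

Confirm this off the instrument by incubating kinase with 5 µM mutant in BLI buffer, sampling over 30 minutes for a Phos-tag gel or phosphospecific blot. Include kinase alone, and test these fixes alongside:

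- Replace Mg with 1 to 2 mM Ca, or omit it and add 1 mM EDTA. This is quickest, since 10 mM Mg may partly rescue the damaged site. Metals also help bind the phosphate, so affinity may change.
- Thiophosphorylate dephosphorylated kinase with about 1 mM ATPγS, checking incorporation by intact mass. This is my choice if you want to keep Mg, as thiophosphate is usually removed much more slowly.
- Mutate a second metal-binding Asp if neither works, then confirm inactivity on the kinase itself and recheck folding and binding.

Book time once a condition preserves the modification for a whole run. Use a fresh tip per concentration and keep unphosphorylated kinase as a control. A stable plateau and a repeatable second cycle will show it's fixed. Don't fit the existing curves, because the ligand was changing throughout.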